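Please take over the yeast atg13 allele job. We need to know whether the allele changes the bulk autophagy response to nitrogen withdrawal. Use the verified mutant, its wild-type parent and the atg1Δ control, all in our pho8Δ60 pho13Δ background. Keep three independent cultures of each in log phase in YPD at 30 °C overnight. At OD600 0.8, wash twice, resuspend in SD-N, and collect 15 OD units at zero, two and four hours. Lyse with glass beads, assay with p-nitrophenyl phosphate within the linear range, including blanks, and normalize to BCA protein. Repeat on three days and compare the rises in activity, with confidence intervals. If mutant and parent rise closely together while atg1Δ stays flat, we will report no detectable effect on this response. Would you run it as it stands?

A finding of no effect is only useful if the assay could have shown one, so I looked for ways a real difference might be hidden. Pho8Δ60 stays in the cytosol until autophagy delivers it to the vacuole for activation, which makes it a direct match for your question about bulk uptake. The main competing activity against p-nitrophenyl phosphate comes from Pho13, which you have deleted. Any remaining phosphatase activity that rose independently of autophagy would appear in the atg1Δ control.

Premature induction could compress the response if the overnight cultures approached saturation. Keeping them in log phase avoids that, and the zero-hour samples would reveal a raised baseline in the mutant. Leftover YPD could delay starvation, but two washes should remove it, and a clear rise in the parent confirms that induction worked.

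Saturation could also make a weak allele look normal. However, you are assaying within the linear range, and activated enzyme generally continues accumulating over these first hours, so sampling at two and four hours should expose a substantial delay or reduced rate. Death of autophagy-deficient cells becomes a concern over days of starvation and should matter little here. Starved cells can be harder to break, but normalizing to extracted protein largely corrects for that, and all strains receive the same treatment.

Finally, Atg13 also serves selective pathways, and an allele could affect those, or the response to milder stimuli, while leaving this measurement unchanged. That does not undermine your proposed statement, which is confined to this response. The confidence intervals will show how large a difference remains compatible with the data.

Yes, I would run it as it stands. I am confident that the risk of a misleading negative result is low. If mutant and parent rise closely together while atg1Δ stays flat, it is fair to report no detectable effect on bulk autophagy during the first four hours of nitrogen withdrawal.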